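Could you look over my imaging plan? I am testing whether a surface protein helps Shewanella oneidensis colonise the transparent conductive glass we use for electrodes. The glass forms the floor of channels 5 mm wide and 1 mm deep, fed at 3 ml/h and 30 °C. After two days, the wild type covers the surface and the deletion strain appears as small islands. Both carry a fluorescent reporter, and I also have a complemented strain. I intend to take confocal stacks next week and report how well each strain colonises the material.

What stands out is 3 ml/h in a channel a full millimetre deep. Wall shear stress is roughly 6μQ/(wh²), with viscosity μ, flow rate Q, width w and depth h, which gives you only about 1 mPa. Your islands could simply be resting on the glass. Counting them would flatter the deletion strain and hide part of the protein's contribution, so end the growth period with a flush.

1. Grow spare wild-type channels on the same glass and increase their flow in steps. Choose a rate and duration at which drifting cells are gone and biomass has levelled off, with no established structures torn away. There is no universal setting to borrow.
2. Save positions in the experimental channels and image the reporter.
3. Give every channel exactly the same flush, using complete medium at 30 °C. This step matters most. Record the duration and the flow in ml/h, since pump speeds do not carry over between tubing sizes.
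4. Image the saved positions again. Biomass afterwards divided by biomass beforehand is the retained fraction.
5. Go back to 3 ml/h and stain with SYTO 9 and propidium iodide, making sure you can separate the dyes from your reporter. Measure retained biomass and the membrane-damaged fraction, and look for filaments, which suggest inhibited division.
6. Confirm that the wild type stayed intact, that the deletion strain grows in liquid culture in this medium, and that the complemented strain makes biofilm that survives the flush.

Report islands that wash off as loosely associated cells. If viable islands remain, you can describe reduced biofilm formation. The evidence for this precaution is qualitative, so your paired images will have to show how much it matters on your glass. Keep the first set as results too, because a flush can remove real but fragile biofilm, and weak attachment may be your phenotype.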